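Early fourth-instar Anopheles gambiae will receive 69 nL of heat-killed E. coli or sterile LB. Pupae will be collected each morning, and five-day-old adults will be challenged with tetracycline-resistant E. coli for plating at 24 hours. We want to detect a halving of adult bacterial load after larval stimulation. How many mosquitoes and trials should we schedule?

Any sample size here assumes that a degradable treatment still acts a life stage later. If the response subsides as its trigger disappears, extra animals only measure a negligible difference more precisely. These dead cells probably do not last through metamorphosis, so a large experiment could deliver a convincing but misleading negative.

Expect essentially no protection from heat-killed E. coli. Live cells or undegradable beads lower adult loads by about 60–80%, although persistence is not proven to be why. Revise the groups before booking cages.

1. Make live, tetracycline-sensitive E. coli the main treatment, at about 34,000 colony-forming units, and count the challenge on tetracycline.
2. Keep both existing groups, and add untreated larvae and 1 µm microspheres.
3. Schedule at least three independent trials with ten or more adults per treatment and sex, plus unchallenged adults for measuring carryover.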